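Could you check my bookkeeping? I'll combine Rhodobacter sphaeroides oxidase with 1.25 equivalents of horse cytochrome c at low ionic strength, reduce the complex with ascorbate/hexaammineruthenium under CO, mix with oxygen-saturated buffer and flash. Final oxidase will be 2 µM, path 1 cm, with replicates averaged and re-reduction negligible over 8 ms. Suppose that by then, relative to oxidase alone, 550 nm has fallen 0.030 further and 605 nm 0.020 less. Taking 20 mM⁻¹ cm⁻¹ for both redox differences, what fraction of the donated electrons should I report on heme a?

I get about two-thirds of the donated electrons on heme a.

Let me start with the donor. The extra fall at 550 nm is 0.030, and dividing by 20 mM⁻¹ cm⁻¹ over 1 cm gives 1.5 µM cytochrome c oxidized. You have 2.5 µM available, so that is feasible, and it amounts to 0.75 electron per oxidase.

At 605 nm, a smaller fall means more heme is left reduced. Dividing 0.020 by the same coefficient gives 1.0 µM heme a, or 0.50 per oxidase. The fraction is then 1.0/1.5, or 0.67. The 50% figure answers a different question, namely how much of the enzyme has reduced heme a.

Could spectral overlap upset this? Heme a dominates at 605 nm, and heme a3 absorbs too weakly there for the leftover electrons to account for much of the signal. Cytochrome c oxidation contributes roughly 0.001 to 0.002, which would trim the estimate by several percentage points. That is a reason to round the figure, but it leaves the picture intact. Any enzyme that fails to react drops out, because you are dividing by electrons actually donated.

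So I'd report roughly two-thirds on heme a at 8 ms, with the remaining third, about 0.5 µM, on the other centres.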